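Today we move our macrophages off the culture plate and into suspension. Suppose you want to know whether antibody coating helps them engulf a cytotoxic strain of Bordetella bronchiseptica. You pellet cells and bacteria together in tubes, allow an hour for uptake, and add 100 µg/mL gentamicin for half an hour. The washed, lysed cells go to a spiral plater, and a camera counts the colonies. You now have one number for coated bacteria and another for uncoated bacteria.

Your camera cannot tell which colonies came from inside a macrophage. Perhaps one bacterium in ten thousand is recovered from there, so rare survivors outside can dominate. That dose suits enteric bacteria, but half an hour with this organism can demand tenfold more, about 1 mg/mL. Evidence for that figure is narrow, so test several concentrations on your full inoculum without cells. Wash, plate everything, and take the lowest that repeatedly yields nothing. And skip the initial pelleting, because forced contact hastens damage that lets gentamicin into your macrophages.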